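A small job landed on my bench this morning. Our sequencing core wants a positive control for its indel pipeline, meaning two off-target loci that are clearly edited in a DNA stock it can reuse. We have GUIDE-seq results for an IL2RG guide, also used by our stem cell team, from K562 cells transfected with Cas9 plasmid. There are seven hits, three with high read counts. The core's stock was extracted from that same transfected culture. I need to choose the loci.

I would distrust this list alone if I were claiming specificity in primary cells given ribonucleoprotein. There, cell-line hits can all be negative while computationally predicted sites are edited, so both need sequencing. But the core's DNA comes from the culture that produced the hits, and I only need two positives, so nothing has to carry over between systems.

I will amplify the three strongest hits from the stock and from untreated K562 DNA, sequence them, and hand over the two with the clearest indels above background.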